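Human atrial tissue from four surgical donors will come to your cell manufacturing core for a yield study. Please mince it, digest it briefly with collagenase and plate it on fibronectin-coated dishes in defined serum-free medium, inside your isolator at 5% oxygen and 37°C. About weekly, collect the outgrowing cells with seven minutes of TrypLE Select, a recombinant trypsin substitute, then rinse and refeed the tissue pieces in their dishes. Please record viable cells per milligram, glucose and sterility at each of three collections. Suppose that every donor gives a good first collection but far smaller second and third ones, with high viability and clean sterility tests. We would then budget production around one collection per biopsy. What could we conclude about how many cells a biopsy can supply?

A fall after the first collection could mean that the tissue has run out of migrating cells, but the culture conditions could produce the same pattern. Starvation is an unlikely cause. A hundred thousand cells use roughly a micromole of glucose a day, against tens of micromoles in a few millilitres of medium, and the glucose records would expose a shortage. At 5% oxygen, diffusion supplies only the outer few tenths of a millimetre of a fragment, but that limit also applies during the productive first week.

Leftover enzyme could matter without serum to inhibit it. However, leaving about 50 µL behind and adding 5 mL, once for the rinse and again for the feed, dilutes it ten-thousandfold, so continuing digestion should be slight.

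The seven minutes at full strength are more serious. TrypLE releases cells by cleaving adhesion proteins, and fibronectin is readily cut by trypsin-like enzymes. The coating is a thin film of about a microgram per square centimetre or less. Medium with 10% serum would supply several micrograms of vitronectin and fibronectin per square centimetre at every feed, enough to recoat the dish, whereas defined medium generally supplies little or none. The first outgrowth thus has an intact surface, while later ones may face a stripped surface and loosened fragments that cells cannot easily leave. Those collected could still be highly viable and sterile. Agreement among four donors would not help, since every dish receives the same treatment.

The result would show what this procedure yields, which is only a lower bound on what a biopsy can supply. Loss of the coating is a credible cause, though not a certain one, so budgeting for one collection would be premature. After each harvest, move half of each donor's pieces to freshly coated dishes and let them reattach, leaving the rest as planned. Restored yields would implicate the surface, while a similar decline in both halves would make a single collection much easier to justify.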